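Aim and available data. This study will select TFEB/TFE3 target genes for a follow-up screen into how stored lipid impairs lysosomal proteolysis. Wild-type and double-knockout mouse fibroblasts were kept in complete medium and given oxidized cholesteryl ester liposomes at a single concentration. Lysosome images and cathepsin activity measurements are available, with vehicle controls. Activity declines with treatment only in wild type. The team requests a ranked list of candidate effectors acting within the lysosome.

Ranking will wait until the genotypes have been compared at equal internal lipid loads. Fed double knockouts can accumulate less dextran and fail to gain measurable cholesterol from liposomes. Their preserved activity could therefore reflect missing cargo, sending the screen after the wrong genes. Because the evidence is limited and differs among laboratories, we will verify the deficit in our lines.

We will first test a grid of concentrations and times, including early harvests and higher knockout doses. Load will equal treated minus vehicle cholesterol in washed cells, each per milligram of protein. We will also measure a brief dextran pulse, check vehicle toxicity and image labeled cargo to confirm lysosomal arrival.

Each line will then receive concentrations producing several matched loads over the same duration, with an equal-dose arm retained. We will remeasure load and fit response = genotype + load + genotype × load within the shared range.

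Separate curves will justify ranking downstream effectors, provided wild type shows nuclear translocation and target induction. A common curve will redirect the screen toward delivery. If loads never overlap, we will report the question as unresolved and try another delivery route.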